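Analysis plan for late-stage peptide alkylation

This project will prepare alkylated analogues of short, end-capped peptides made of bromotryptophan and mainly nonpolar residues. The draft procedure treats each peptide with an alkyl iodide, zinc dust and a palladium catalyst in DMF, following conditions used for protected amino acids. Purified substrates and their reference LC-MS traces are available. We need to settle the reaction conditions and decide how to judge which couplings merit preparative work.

We will check dissolution before coupling, because hydrophobic peptides that dissolve poorly in neat DMF tend to stall and lose bromine. Such substrates will be run in anhydrous 3:2 DMF/DMSO. DMSO dissolves them and permits coupling, but DMF-rich mixtures generally give more product than DMSO alone. Since support for the exact ratio is thin, we will also test 3:1 on a small scale.

Product, bromide and debrominated peptide will be integrated separately at 220 nm, since conversion counts bromine loss as progress. Conditions giving at least 80% product and under 10% debromination will advance.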